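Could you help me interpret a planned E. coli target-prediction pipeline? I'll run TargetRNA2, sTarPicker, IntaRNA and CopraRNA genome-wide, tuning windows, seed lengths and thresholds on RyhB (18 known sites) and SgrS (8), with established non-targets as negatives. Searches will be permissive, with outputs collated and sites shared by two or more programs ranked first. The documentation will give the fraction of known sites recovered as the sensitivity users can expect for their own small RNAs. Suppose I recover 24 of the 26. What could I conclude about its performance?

The 26 sites you would score are the same ones used to choose your windows, seeds and thresholds. That would matter little if the settings were barely adjusted and the examples were diverse, but you are tuning four programs on just two small RNAs. Sites for each RNA tend to share its pairing region, so they are far from 26 independent tests. Your negatives help restrain false positives, but they do not make the recovery estimate independent.

Recovering 24 of 26, or 92%, therefore shows that the pipeline can be fitted to RyhB and SgrS. It probably overstates sensitivity for other small RNAs, by an amount these data cannot reveal. Permissive searches also make recovery easy, even when true sites lie far down a long list.

Freeze the settings and test validated targets of RNAs not used in tuning, such as GcvB, Spot 42 and RybB. Report recovery for each at a practical cutoff, such as the top 20 predictions, and label 24 of 26 as training performance.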